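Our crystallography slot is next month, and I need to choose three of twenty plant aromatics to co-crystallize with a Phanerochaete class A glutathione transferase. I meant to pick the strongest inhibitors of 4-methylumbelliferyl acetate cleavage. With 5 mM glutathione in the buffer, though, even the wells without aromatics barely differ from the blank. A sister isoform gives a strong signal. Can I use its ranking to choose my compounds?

Try your own target without glutathione first, because its sister may prefer different ligands. Glutathione speeds ester cleavage in some class A isoforms but conceals the slow, independent activity of others.

Follow 2 µM target with 200 µM ester for an hour, with and without glutathione, judging each against a corresponding no-enzyme control. If the glutathione-free reaction works and a mock purification does not, titrate your aromatics into that reaction at several ester concentrations. Correct for quenching, compare competitive and noncompetitive fits, and take the three lowest Ki values into crystallization.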